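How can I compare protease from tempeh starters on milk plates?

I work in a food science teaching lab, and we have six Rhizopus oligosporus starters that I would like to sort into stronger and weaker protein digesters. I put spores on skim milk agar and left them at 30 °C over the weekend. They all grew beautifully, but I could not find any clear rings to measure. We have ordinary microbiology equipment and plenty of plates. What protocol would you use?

Protease that has already been secreted can keep diffusing and digesting milk protein at temperatures too low for many molds to spread. You can use that difference by growing the colonies warm and then developing their halos in the refrigerator.

Rhizopus spreads so quickly that it may have covered whatever it cleared. Simply looking earlier can fail too, because a young colony has released little enzyme.

The starting schedule is 3 days at 30 °C followed by 7 days at 4 °C. It is borrowed from Aspergillus oryzae and has not been optimized even there, so you will need to check it with your mold.

1. Make one batch of milk agar without nitrate, and dispense the same volume into identical dishes.
2. Spot about 1,000 spores per dish, with several dishes per starter. Add a known protease producer and uninoculated controls.
3. Grow a pilot set at 30 °C. Rhizopus will probably need much less than three days, so stop while the fastest starter still has plenty of bare agar around it.
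4. Draw around the colonies on the dish bottoms and photograph them.
5. Store the dishes in a closed box at 4 °C for a week so that they stay moist, photographing them periodically. You want no growth past the ink, clearing beyond the known producer, and no clearing in the blanks. If your starters keep advancing, use a liquid assay instead.
6. Once the pilot works, put all six through identical warm and cold periods.
7. Measure colony diameter C and outer clearing diameter H. List both, plus the ring width, (H − C)/2.

Sort the starters only into broad groups. Chilled plates may flatter enzymes that travel easily or tolerate cold, and a ringless starter may still make protease. Check any difference that matters using culture supernatants at the pH and temperature of your fermentation.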